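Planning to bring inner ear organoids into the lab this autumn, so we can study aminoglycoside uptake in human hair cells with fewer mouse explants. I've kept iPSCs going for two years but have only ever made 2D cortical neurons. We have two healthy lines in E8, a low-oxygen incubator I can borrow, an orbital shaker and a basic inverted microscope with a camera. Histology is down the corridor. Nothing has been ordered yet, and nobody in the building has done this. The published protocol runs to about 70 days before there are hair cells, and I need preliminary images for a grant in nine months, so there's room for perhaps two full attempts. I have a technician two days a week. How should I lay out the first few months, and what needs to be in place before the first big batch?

Spend two months on preparation and short pilots, start the first full batch in month three, and keep month six for the second.

Order low-attachment U-bottom plates, single lots of Matrigel and BMP4, the remaining protocol factors, and PAX2, SOX10 and MYO7A antibodies now. Bank both lines, check karyotype and mycoplasma, and arrange weekend feeding, confocal access and ideally a visit to an experienced lab. Your usual incubator should do.

Pilot both lines at 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL BMP4, since potency varies widely between lots. On day 3, photograph ten aggregates per dose and favour an outer epithelium averaging about 36 µm thick (more BMP4 thins it). That target assumes 3,500-cell aggregates in E6 and may not hold in every lab, so check neighbouring doses too. Scale up only once sections show otic vesicles around day 21 to 25, and keep those pilots growing for early images.

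Meanwhile, have your technician establish sectioning and gentamicin-Texas Red uptake on mouse tissue. Plan to cut organoids open for dosing, because the hair bundles face a closed lumen.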